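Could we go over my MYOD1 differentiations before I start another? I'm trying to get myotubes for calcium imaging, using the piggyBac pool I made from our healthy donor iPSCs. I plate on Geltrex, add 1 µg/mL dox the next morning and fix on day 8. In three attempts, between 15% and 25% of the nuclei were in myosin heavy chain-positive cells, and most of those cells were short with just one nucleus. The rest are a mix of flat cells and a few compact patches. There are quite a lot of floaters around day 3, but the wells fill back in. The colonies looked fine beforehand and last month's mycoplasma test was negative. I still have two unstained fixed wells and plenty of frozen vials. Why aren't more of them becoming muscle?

Most likely only part of your pool expresses enough MYOD1. PiggyBac pools vary in copy number and silencing, and strong expressers stop dividing or die while the rest take over. That would fit the day 3 floaters and the refilling wells.

Stain one spare well for MYOD1 and myosin heavy chain, and the other for OCT4 and Ki67. OCT4-positive patches would support escape. Day 8 can't show who expressed initially, so also thaw a vial and stain for MYOD1 after 48 hours with 0, 0.3, 1 and 2 µg/mL dox. That helps separate three causes:

1. If fewer than roughly 80% are positive, fix the pool. Reselect for about a week, and if it stays patchy, screen a dozen clones for uniform induction. Replace dox daily, using the lowest dose that gives strong, even staining.

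2. If MYOD1 is widespread but few cells become myogenin positive by day 4 or 5, they are probably resisting conversion, as pluripotent cells often do. Seed single cells at around 30,000 per cm² with ROCK inhibitor, and leave pluripotency medium within a day of induction, for example for alpha-MEM with 5% knockout serum replacement. If needed, prime with 3 µM CHIR99021 for two days before dox.

3. If myogenin is plentiful but cells stay short, fusion is limiting. At your current conversion rate, many simply lack a muscle neighbour. Replate around day 3 or 4 at about 100,000 per cm², move to 2% horse serum with 10 ng/mL IGF-1 around day 6, and wait until days 12 to 14. Adding 5 to 10 µM SB431542 often helps fusion.

For the next run, I would use reselected cells, with and without CHIR, and replate straight into Geltrex-coated imaging dishes, since formed myotubes transfer badly. If good clones still convert poorly, add BAF60C or knock down OCT4 during induction. Before the real calcium experiments, check for responses to about 50 mM KCl and 10 mM caffeine.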